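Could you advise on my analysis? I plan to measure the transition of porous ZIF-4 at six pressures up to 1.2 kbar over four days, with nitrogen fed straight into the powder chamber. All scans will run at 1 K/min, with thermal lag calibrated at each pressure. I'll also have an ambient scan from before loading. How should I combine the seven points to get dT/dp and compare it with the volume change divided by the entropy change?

Most people would ask about thermal lag first, but your calibration covers that.

I would look instead at the fact that six points involve a dense surrounding medium and one predates it. A medium in vast excess can alter the very stability being measured. Some proteins, for example, melt much earlier in a solubilising detergent, probably because it binds the unfolded form, so a detergent-free melting point misleads.

Nitrogen gets into ZIF-4 and, unlike a simple compressing fluid, leaves it changed within hours, long before published collapse limits. The transition rises by tens of kelvin and much of the mass goes inactive, partly as a dense polymorph. Your fresh point would exaggerate the slope.

Regard the exposed powder as another material. Remeasure its ambient transition and obtain phase fractions by diffraction across it. Divide the entropy change by the active fraction before making your comparison. Fit dT/dp to the six pressurised points alone, after about a day's conditioning near 1 kbar. Exclude even the new ambient point, since some gas probably escapes on decompression.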